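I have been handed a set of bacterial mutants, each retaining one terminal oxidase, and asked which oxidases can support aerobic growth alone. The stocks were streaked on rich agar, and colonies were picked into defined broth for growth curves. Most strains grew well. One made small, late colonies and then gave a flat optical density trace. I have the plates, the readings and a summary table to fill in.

Before I enter "insufficient", I should consider what those cells faced. They changed nutrition and went from solid to liquid in one move. A respiratory mutant can fail that transfer yet be capable of growing in the broth. Bordetella bronchiseptica with only the Cta1 oxidase behaves this way, and grows much like wild type after a passage on solidified broth. That is a qualitative observation in one background, with no known cause, so I need to test it here.

I will make our broth into plates with about 1.5% agar, keeping every supplement, and restreak the mutant and wild type once. When colonies are pickable, I will inoculate broth at equal density from both these plates and fresh rich plates, using three independent cultures of each, and follow OD600 and viable counts.

Growth only from the defined agar would point to culture history. I would then start every strain that way and sequence the recovered mutant against its parent to check for suppressors. Failure from both agars would suggest a real defect in this broth. That table entry can wait until I know.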